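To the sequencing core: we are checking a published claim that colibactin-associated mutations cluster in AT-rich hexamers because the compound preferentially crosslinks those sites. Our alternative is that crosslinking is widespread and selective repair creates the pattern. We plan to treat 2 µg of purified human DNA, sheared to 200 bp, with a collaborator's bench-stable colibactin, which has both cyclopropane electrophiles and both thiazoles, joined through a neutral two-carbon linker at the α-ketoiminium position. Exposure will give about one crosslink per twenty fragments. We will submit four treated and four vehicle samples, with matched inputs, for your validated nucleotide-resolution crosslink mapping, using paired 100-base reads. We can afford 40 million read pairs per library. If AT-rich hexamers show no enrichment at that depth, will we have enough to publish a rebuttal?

Depth is unlikely to be the limitation. Even without enrichment for crosslinked molecules, 40 million pairs at one crosslink per twenty fragments would sample about two million events per library, ample for comparing roughly two thousand distinct double-stranded hexamers. Saturation could flatten a real preference, but this exposure is far too light to exhaust favoured sites. Shearing to 200 bp preserves local groove structure, and matched inputs with vehicle controls should account for composition bias and background. Purified DNA is also the right substrate, because it removes repair from the comparison.

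The compound is harder to defend. Retaining both cyclopropanes preserves the ability to crosslink, but where a molecule reacts also depends on where it binds first. AT-rich tracts have a narrow minor groove with a strongly negative electrostatic potential, which attracts cationic, hydrogen-bonding groups. The α-ketoiminium is just such a group, and the analogue replaces it with a neutral linker. The change that makes the compound stable may therefore also remove part of its sequence recognition. The thiazoles and overall shape might preserve the preference, but efficient crosslinking alone does not show that they do.

A flat profile would consequently fit two explanations: native colibactin is unselective, or native colibactin is selective and the analogue has lost that property. More reads or replicates cannot separate them. Nor would a flat profile directly demonstrate selective repair.

So no, this null result would not support a rebuttal. That judgement is firm, although loss of selectivity in the analogue remains only a risk. Before committing the sequencing budget, add an arm in which the same purified DNA is exposed to native colibactin by incubation with pks-positive E. coli, at a comparable crosslink density and with an isogenic non-producing strain as its control. Base the rebuttal on that arm, proceeding only if native crosslinks also lack AT-rich enrichment.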